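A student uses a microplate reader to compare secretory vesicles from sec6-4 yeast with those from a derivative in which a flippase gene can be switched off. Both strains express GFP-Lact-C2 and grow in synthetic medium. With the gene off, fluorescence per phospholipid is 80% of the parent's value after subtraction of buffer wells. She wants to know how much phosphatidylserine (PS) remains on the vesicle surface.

**1. Can she conclude that 80% remains?**

No. Vesicles without PS also fluoresce, and neither buffer wells nor matched probe expression removes that contribution. It depends on the medium and can reach roughly two-thirds of the parent's signal in synthetic medium. That estimate rests on little evidence, so she must measure her own.

**2. What should she do at the bench?**

The essential addition is a sec6-4 cho1Δ strain, which makes no PS, carrying the same probe and grown alongside the others in the same medium. It needs about 1 mM ethanolamine, preferably given to every culture. Rich medium should lower the background, provided the strains survive the temperature shift in it.

She should shift cultures to 37 °C for two hours, lyse spheroplasts, clear at 13,000g and pellet at 100,000g. She then floats the membranes through 15–30% Nycodenz, including 0.1 M NaCl, and measures fluorescence and phospholipid phosphate in each fraction. The phospholipid peak must coincide with Pma1 and be absent from unshifted cells. Finally, she calculates fluorescence per phospholipid in the peak and neighbouring fractions.

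**3. How should she calculate and interpret the answer?**

Relative exposed PS is (depleted − PS-free) / (parent − PS-free). If her background were 60% of the parent's signal, a reading of 80% would give (80 − 60) / (100 − 60), or half of normal exposure.

She should calculate this for each independent preparation, report the uncertainty, which subtraction magnifies, and test against both controls. Matching cho1Δ means no detectable exposed PS, while overlapping controls make the assay uninformative. The calculation assumes equal background across strains and a linear response, both unproven. It covers only low-density vesicles, and attributing a loss to reduced flipping also requires measuring total vesicle PS.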